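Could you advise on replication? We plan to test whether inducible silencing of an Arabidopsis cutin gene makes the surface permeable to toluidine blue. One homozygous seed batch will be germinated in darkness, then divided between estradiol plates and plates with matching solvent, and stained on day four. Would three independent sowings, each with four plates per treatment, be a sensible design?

Solvent injury is the obvious worry, but your control receives the same solvent. The subtler issue is that a late readout can blur when a fault began. With ordinary mutants, seedling leakage can be wrongly blamed on seed development, when the cuticle may only have failed under later expansion. Settling that takes fully expanded, immature embryos.

That confusion requires groups that could already have differed as embryos. Yours come from one batch and are separated only after germination, so any effect of treatment must arise afterwards.

Your replication can therefore stay with seedlings. Run the three sowings, stain for one minute in 0.05% toluidine blue with 0.4% Tween 20, and rinse gently. Score each plate, and compare treatments within each sowing.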